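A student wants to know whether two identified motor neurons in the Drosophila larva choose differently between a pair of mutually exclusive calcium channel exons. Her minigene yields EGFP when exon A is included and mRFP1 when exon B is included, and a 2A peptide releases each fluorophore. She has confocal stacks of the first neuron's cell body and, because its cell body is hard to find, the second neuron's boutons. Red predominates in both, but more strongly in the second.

The natural first step is to divide red by green and conclude that the second neuron uses more exon B. That comparison confounds cell type with compartment. Although splicing is nuclear and the fluorophores are soluble, terminals can favor the dominant exon more strongly than the somata of the same neurons. Identical splicing could therefore produce her result. The evidence comes from one gene and supplies no conversion factor, so she must measure the shift herself.

1. Collect the missing images, so that soma can be compared with soma and terminal with terminal. This matters most. Hold settings fixed and avoid mRFP1 aggregates.
2. Repeat with the colors exchanged. The upstream fluorophore must have no stop codons when read out of frame, a condition that EGFP and mRFP1 meet and TagRFP-T fails.
3. Calibrate each compartment separately. Let R1 be red/green when B is red, and R2 be green/red when B is green. The molar B:A reporter ratio is sqrt(R1 × R2). The relative detection efficiency of red, sqrt(R1/R2), should agree between the two neurons.
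4. For each construct, calculate D = log2[(B/A in terminals)/(B/A in somata)], with larvae as replicates and two-sided tests. A shift tied to the exon keeps its sign after the exchange, whereas a color artifact reverses. The mean of the two D values estimates the color-independent shift, and half their difference estimates the color effect.
5. Try sparser expression and several background estimates, since light from neighboring somata or errors in the dim channel can distort both constructs alike.

A difference that survives within one compartment is a difference in accumulated reporter. Native exon proportions require endogenous RNA measurements, and the location of channel isoforms requires isoform-specific tags. The cause of the terminal shift is unknown.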